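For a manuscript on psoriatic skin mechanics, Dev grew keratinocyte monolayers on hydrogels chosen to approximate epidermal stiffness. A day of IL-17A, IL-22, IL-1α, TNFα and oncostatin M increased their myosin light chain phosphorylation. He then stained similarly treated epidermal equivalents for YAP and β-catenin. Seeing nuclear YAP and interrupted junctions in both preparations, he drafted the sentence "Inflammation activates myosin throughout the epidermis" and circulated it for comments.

Dev's sentence may have the direction backwards. This mixture can reduce myosin phosphorylation in stratified tissue within 24 hours, even though stiffness-matched monolayers show an increase. Nuclear YAP and broken junctions accompany both responses and cannot distinguish them.

He should stain the equivalents for phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain, subtract background, and divide treated by untreated epidermal intensity. He should expect ratios below one and fragmented suprabasal outlines. Since that expectation comes mostly from one cell line, he needs independent cultures before rewriting the claim, which should describe phosphorylation without implying measured force.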